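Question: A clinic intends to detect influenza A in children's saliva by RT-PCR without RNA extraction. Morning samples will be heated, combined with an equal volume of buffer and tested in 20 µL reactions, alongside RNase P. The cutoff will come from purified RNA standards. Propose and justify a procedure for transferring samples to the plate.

Model answer: A crude specimen is being judged against clean standards. Anything in it that hampers the enzymes affects only the specimen, which therefore reads low. Likewise, blood extracted with dichloromethane can give low readings for oxidised glutathione against unextracted standards, probably because traces of solvent inhibit the assay enzyme.

Salivary particles could act as that solvent does, making infected children appear negative. In direct SARS-CoV-2 testing, stirring them up before transfer can raise Ct values, although laboratories disagree. For influenza this is a suspicion requiring a test.

Provisionally, mix in the buffer, allow at least five undisturbed minutes, and pipette only supernatant. Before adopting this, spike a few dozen separate negative salivas with inactivated influenza virus, process them, and run each mixed and settled, in replicate. If settling helps, it should give earlier Ct values and more detections. RNase P cannot validate a negative, since in the SARS-CoV-2 assay it amplifies even in settled samples that lose viral signal. Refer clinically suspicious negatives for extraction.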